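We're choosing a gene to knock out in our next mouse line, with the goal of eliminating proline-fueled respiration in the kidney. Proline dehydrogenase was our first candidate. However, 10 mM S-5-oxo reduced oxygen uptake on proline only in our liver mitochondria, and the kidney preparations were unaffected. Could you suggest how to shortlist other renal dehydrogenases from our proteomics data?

Keep proline dehydrogenase at the top of your list. Mouse kidney respiration can resist that S-5-oxo dose while relying on the enzyme, and success in liver does not validate the compound elsewhere.

Before committing any animals, challenge both preparations with 2, 5 and 10 mM tetrahydro-2-furoic acid (THFA), which is active in both tissues. Provide only 5 mM proline and 2 mM ADP. If kidney respiration falls with dose and a direct assay confirms enzyme inhibition, pursue your original knockout. Published support is narrow, so let this check decide.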